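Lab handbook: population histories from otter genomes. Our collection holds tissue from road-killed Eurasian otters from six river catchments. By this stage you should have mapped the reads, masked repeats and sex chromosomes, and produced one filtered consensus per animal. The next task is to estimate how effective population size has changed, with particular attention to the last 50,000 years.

1. Run PSMC three times per otter, varying only `-p`: `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. Never skip the first. Dividing the initial interval can introduce a false peak as well as erase one, and both divided runs may share the error.

2. Overlay the results. A lone recent peak missing from any run is probably artificial.

3. Choose the least spiky run separately for each otter, because members of one species respond differently. Compare each peak's height divided by its taller neighbor's, although no cutoff is validated. Do not penalize broad rises, which may be real.

4. Mark a spike present in all three runs as unresolved, since one interval cannot establish a boom.

5. Confirm that deep history matches across runs and that otters within a population look alike, then bootstrap your selections to gauge uncertainty.

6. Publish the rule, selections and rejected curves so readers can judge them.

7. Check younger portions against SMC++, since the smoothest curve could still be wrong. Disregard roughly the latest thousand generations, where PSMC is unreliable.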